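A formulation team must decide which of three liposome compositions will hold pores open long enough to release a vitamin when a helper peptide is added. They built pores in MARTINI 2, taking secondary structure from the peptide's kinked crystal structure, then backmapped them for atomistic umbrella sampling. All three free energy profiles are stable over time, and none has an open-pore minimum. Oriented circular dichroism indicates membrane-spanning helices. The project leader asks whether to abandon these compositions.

**1. Do the profiles justify abandoning them?**

They do not yet. A kink encoded as a turn loses its helical dihedral restraints, letting peptides enter pores as U shapes that stabilize them poorly. Straightening can take microseconds, far longer than an atomistic window. A stable curve can thus lie tens of kJ/mol too high and lack a minimum it should have. The shift can differ between membranes, so even the ranking is uncertain.

**2. What should the team calculate before deciding?**

They should label all residues helical, in keeping with the spectra, and rebuild each pore. They should then backmap and resample with the peptides unrestrained, using three independent preparations and a peptide-free control per composition. Only then should they look for metastable pores.

**3. How can they tell whether the change was appropriate?**

They should compare numbers of spanning and U-shaped peptides in the old and new runs, on both sides of backmapping. The evidence is limited and laboratories disagree, so the remedy may not transfer. Lower energies alone prove nothing, and a release assay should confirm the choice.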